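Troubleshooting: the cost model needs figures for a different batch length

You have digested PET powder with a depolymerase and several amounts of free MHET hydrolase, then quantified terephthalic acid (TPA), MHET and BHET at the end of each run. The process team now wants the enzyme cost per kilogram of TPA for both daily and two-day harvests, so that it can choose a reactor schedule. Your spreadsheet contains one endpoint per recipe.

The usual fix is to take the best recipe and rescale its output for time, but the ranking of recipes can itself change with time. Even a small dose of the helper, MHET hydrolase, can impede depolymerization from the outset, while removing inhibitory MHET helps only once it would have built up. Conversion may therefore drop with dose at 24 hours and develop an intermediate optimum only near 48. Reports disagree, so establish this for your pair before costing it.

1. Hold the depolymerase constant at the planned solids loading. Add helper at 0, 1:6, 1:3, 1:2 and 1:1, expressed as moles of helper to depolymerase. Timings from dilute reactions may fail at high solids, where more MHET accumulates.
2. Take samples at 12, 24, 36 and 48 hours, and later if the curves are still closing. This step matters most.
3. Compute conversion as 192.2 g/mol × summed moles of TPA, MHET and BHET, divided by initial PET mass. Purity is TPA's share of that sum, and TPA yield is conversion × purity. Purity can improve while breakdown slows.
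4. Divide each conversion by the helper-free conversion at that hour. A value below one means net interference.
5. Select a dose for each harvest, confirm it in a fresh ratio series, and cost it using the TPA yield measured at that time.
6. Test for interference with catalytically inactive helper. Gauge the inhibition available to relieve by spiking helper-free reactions with realistic MHET levels, subtracting the spike from the products.

If daily harvests need more speed, screen fusions against equimolar depolymerase, varying domain order and linker and favoring predicted structures with an open substrate cleft. An N-terminal helper with a flexible linker of 20–36 residues is a reasonable start. Expect many constructs to fail, and compare whole time courses, since a fast but unstable helper can lose its advantage.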